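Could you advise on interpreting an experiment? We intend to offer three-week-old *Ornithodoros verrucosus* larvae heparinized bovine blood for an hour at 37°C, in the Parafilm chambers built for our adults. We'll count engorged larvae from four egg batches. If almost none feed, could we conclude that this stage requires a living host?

Your test borrows a device from a much larger stage, and that limits what it can say. Where an animal must cross a barrier to eat, being unable to reach the food gives the same result as refusing it. Your larvae might accept bovine blood perfectly well and be defeated by the film. You would then underestimate their ability to feed artificially, and commit yourselves to animals that you might not need.

In the related *O. tholozani*, larvae feed poorly through membranes, probably because they are so small, yet they engorge and mostly survive when left in blood overnight. That is only grounds for suspicion in your species, so run a pilot beside your chambers.

Borrow the *O. tholozani* conditions: five larvae, 14–32 days after hatching, placed directly in 100 µL of heparinized bovine blood in a microcentrifuge tube, overnight at 35°C. Wash them three times in phosphate-buffered saline, dry them on tissue and house the engorged ones singly. Score feeding and deaths among all those exposed, and moulting among those that fed. Failure by both routes would leave the question open, but nymphs from the immersed group would show that larvae can do without a host.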